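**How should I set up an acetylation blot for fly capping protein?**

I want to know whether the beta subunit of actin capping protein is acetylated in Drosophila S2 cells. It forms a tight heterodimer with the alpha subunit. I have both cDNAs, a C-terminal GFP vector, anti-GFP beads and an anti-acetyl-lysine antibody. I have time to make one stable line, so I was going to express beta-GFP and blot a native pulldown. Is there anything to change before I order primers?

**Best answer:** Put the GFP on alpha and let it bring down untagged beta. A terminal tag can suppress acetylation of the protein carrying it, so a blank beta-GFP band could be a false negative even if the dimer assembles normally. Switching to a small epitope is no guarantee.

Wash under native conditions, locate endogenous beta's band, and divide its acetyl-lysine signal by the amount of beta recovered. The evidence for suppression comes from one yeast protein, so yours may tolerate tagging. Before trusting beta-GFP, compare its ratio with untagged beta's.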